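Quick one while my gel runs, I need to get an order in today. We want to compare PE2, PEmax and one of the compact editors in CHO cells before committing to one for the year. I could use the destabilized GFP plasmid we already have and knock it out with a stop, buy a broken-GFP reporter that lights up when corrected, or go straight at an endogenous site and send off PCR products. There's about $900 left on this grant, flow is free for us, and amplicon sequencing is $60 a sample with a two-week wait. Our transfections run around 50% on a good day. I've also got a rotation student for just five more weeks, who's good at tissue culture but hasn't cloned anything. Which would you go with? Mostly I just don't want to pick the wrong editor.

I'd buy the broken-GFP reporter today, with its matching pegRNA plasmid, and save most of the money to confirm the result at an endogenous site. Green cells against a dark background give you a sensitive, free comparison with no cloning. Knocking out your existing GFP is the weakest option, because unedited plasmid copies keep cells green and nicking alone can lower the signal.

Plasmid reporters can flatter editors and hide differences between them, so let the endogenous result make the final call.

- In week one, prep the plasmids and have the student optimize transfection. Order two or three endogenous pegRNAs too, and clone them yourself, ideally for the kind of edit you'll be making all year. Check them against your own CHO line's sequence.
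- In weeks two and three, run all three editors on three separate days. Start with about 300 ng editor, 100 ng pegRNA and 100 ng reporter per well of a 24-well plate, plus 25 to 50 ng of a red marker if the reporter lacks one. Include a non-targeting control, and read GFP among red cells at 48 to 72 hours, which takes care of most transfection variation.
- Alongside those, transfect the endogenous pegRNAs and harvest at 72 hours, sorting for red cells if you can. Use Sanger sequencing to find one that edits.
- By the end of week three, send the best two editors in triplicate plus one control. That costs $420, and the results should arrive as the student finishes. If your provider accepts pooled, barcoded amplicons, you can fit in all three editors and a second site for less.

Before ordering, check that the compact editor uses the same Cas9 and scaffold, and ideally the same promoter.

If you already have a pegRNA that works in CHO, skip the reporter and spend $600 on endogenous triplicates of all three plus a control. If it's close, take PEmax unless you need the smaller size for delivery.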